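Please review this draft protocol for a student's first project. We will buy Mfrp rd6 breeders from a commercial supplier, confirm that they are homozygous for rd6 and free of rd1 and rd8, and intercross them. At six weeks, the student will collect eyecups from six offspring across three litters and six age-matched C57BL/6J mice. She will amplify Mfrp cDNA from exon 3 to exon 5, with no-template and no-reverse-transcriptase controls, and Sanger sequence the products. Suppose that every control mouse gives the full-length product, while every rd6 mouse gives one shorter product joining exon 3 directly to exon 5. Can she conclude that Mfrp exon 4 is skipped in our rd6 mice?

The claim is a narrow one, about the structure of a transcript in these mice, so I need to ask whether anything other than exon skipping could give this result. As I recall, rd6 is a small deletion in the splice donor just after exon 4, which makes skipping the expected outcome, although the conclusion needn't rest on my memory of the allele.

I'll take the animals first. The breeders are confirmed homozygous, so their offspring will be too, and excluding rd1 and rd8 removes two common retinal confounders. C57BL/6J mice aren't littermates, which could matter for a subtle phenotype or for attributing the effect solely to the mutation. It doesn't affect whether an exon is present in a sequenced product. Photoreceptor degeneration could alter tissue composition by six weeks, but Mfrp is expressed in the pigment epithelium, which eyecups retain, and she isn't comparing abundance.

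Could the short band be an artefact? Genomic DNA would contain introns, and the no-reverse-transcriptase and no-template controls cover DNA contamination and carryover. Mispriming is excluded by the sequence. Template switching during reverse transcription can create deletions, but I wouldn't expect one precisely at the exon boundaries in all six mutants and none of the controls. The full-length control product also shows that the assay detects exon 4 when it is there.

PCR does favour shorter products, so a little normally spliced RNA, or a long transcript retaining an intron, could go unseen. That would matter if she claimed that skipping was complete or that no functional protein remained. It can't create the exon 3 to exon 5 junction she has read directly, in animals from three litters.

I see no material risk to the stated conclusion. She can go ahead with the protocol as written and, given those results, conclude that Mfrp exon 4 is skipped in your rd6 mice.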